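A physiologist might reasonably suppose that a bath supporting growth signals also supports growth. However, stretched mouse muscle can signal in simple buffer with no detectable rise in protein synthesis. Both rise in complete medium, possibly thanks to a nutrient still unidentified.

Even complete medium has limits. Fly cells overproducing the protein Hedgehog can make its precursor yet lack enough cholesterol to finish it, so less is secreted. In both cases, one activity carries on while the medium fails another.

**Exercise**

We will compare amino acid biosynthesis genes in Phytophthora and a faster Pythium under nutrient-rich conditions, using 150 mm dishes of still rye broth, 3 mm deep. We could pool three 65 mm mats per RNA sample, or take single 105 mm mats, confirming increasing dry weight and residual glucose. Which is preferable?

**Solution**

Those checks let one activity and one fuel speak for the whole diet, so a separate deficiency can escape them. Weight gain, like muscle signalling, persists in inadequate medium, and free amino acids are the scarce ingredient, like cholesterol. The larger mats cover 49% of the surface and are probably too depleted, so unequal responses to scarcity could pass for species differences under rich conditions.

Choose the smaller mats, but accept each culture on the amino acids remaining in its broth, because half can already be gone at their roughly 20% coverage. After a pilot for each species, assay filtered, deproteinised broth from every dish against uninoculated broth. Fix an acceptance window beforehand, such as a reasonable but untested 40–70% remaining, and pool only mats that meet it.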